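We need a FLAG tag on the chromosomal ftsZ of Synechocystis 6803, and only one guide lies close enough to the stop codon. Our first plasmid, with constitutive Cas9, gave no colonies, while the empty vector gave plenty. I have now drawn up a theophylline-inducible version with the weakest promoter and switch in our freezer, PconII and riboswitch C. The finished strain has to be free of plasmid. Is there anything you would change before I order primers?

Yes, I would change both parts. Going as low as possible is understandable after those empty plates, but riboswitch C leaks even though its output is small. PconII, meanwhile, is likely to leave you short of Cas9 when some twenty genome copies need cutting.

Use a strong promoter held shut by a tight switch. Join Ptrc, its 5′ untranslated region, the constant region and riboswitch B ahead of untagged Cas9. You need neither LacI nor IPTG. Give the donor arms of about 350 bp, and make sure the edit destroys the guide's target.

Obtain colonies without theophylline, then induce on 0.25 mM plates and genotype green survivors 10–14 days later. Because this design has a short track record, run a control without Cas9 expression throughout.

With your guide fixed, adjust only after seeing those plates. If transformants are scarce, try an LVA tag on Cas9. If cutting is weak, try riboswitch E* with Ptrc carrying the BBa_J23104 −10 box.

For plasmid removal, build in PnrsB driving LVA-tagged MazF. Expect nickel to cure around half the colonies.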